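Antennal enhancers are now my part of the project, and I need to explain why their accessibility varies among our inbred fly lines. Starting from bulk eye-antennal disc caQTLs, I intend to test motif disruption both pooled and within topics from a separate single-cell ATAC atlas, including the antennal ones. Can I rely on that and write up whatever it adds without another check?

Yes, within-topic testing finds motifs in this disc that pooling misses. I'll limit caQTLs and controls to each topic and correct across all motifs and topics. The additions are still only candidates, since extra chances to pass could produce some.

Before calling them antennal, I'll recount the added motif families with one caQTL per peak and a shared cutoff and control pool. Then I'll shuffle peaks, with their SNPs, among topics about 100 times, keeping sizes and caQTL counts similar. I'll keep the additions if the real topics add clearly more, and otherwise write up the pooled result.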